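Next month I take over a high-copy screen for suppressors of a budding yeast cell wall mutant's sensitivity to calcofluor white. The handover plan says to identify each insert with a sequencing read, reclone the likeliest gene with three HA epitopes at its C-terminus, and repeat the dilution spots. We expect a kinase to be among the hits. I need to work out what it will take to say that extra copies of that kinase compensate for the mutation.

About ten foreign residues at a protein's C-terminus can separate clear rescue from none. They can come from a tag or from vector sequence beyond a truncated gene, so my HA clone could repeat an accident in the library plasmid and look like confirmation. The known case is Sgv1 in H3K36R cells on caffeine, which gives me reason to check this kinase.

Merely identifying the insert is therefore too little. I need both junctions sequenced, with any frame that enters the vector translated to its first stop and the lost and gained residues written down.

Above all, I need the whole kinase gene without a tag, under its native promoter and with its native 3′ UTR, in the same vector. It goes on the same plates as empty vector, the library isolate and the HA clone.

Should it fail, I will keep the hit and test the exact library variant and an unrelated tail with promoter and 3′ UTR held constant. I am adding the untagged clone to the first round of cloning, and my claim about extra copies will rest on its rescue.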